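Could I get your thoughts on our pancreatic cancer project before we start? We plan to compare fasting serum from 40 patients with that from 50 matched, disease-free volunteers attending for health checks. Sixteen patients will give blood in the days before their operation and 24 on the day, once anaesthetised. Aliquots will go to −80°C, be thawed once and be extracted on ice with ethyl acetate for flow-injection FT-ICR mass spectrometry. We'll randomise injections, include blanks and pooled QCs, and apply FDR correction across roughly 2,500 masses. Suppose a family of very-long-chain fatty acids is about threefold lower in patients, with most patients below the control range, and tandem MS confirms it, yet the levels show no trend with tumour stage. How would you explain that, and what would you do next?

My first question is what separates these groups besides cancer. Twenty-four patients are anaesthetised and no controls are, which randomised injections cannot cancel. Induction can shift circulating fatty acids, and propofol's lipid emulsion could suppress ionisation in flow injection. Tandem MS would confirm identity without excluding either effect.

How far could that go? If the 16 awake patients were normal, even complete loss in the other 24 would leave the mean at 40% of controls, only a 2.5-fold fall. A threefold fall in the mean therefore needs the awake patients to be low too. A median could be driven by the 24, but I would not expect brief anaesthesia to remove two-thirds of one lipid family selectively, and suppression should affect many other ions. I think anaesthesia is unlikely to be the main explanation.

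I also wonder about reduced food intake, biliary obstruction and pancreatic insufficiency. These could plausibly lower lipids substantially, and they need not follow stage. They would make the decrease real, though not specific to cancer.

My likeliest reading is a real decrease in the patients that reflects their metabolism or absorption more than tumour mass. It could arise early or predate the cancer, but a flat trend in 40 surgical patients cannot establish either. I would first plot the 16 and 24 separately against controls, expecting both to be low, and check against bilirubin and weight loss. Then I would validate by targeted LC-MS/MS with labelled internal standards in an independent, awake cohort that includes chronic pancreatitis and benign biliary obstruction.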